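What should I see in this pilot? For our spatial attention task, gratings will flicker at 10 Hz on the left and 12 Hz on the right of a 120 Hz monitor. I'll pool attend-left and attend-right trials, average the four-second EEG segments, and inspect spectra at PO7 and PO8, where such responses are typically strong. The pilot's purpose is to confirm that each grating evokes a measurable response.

Best answer: Uneven flicker timing is the usual concern, but both rates divide evenly into your refresh rate.

What made me pause was that you're sampling only where the signal is greatest. When conditions alter a signal's distribution, their difference can be largest somewhere else. In this paradigm attention can act ipsilaterally despite a contralateral response peak, which is why attended versus unattended comparisons call for a cluster permutation test across the scalp.

That only hurts if your conclusion rests on the difference, though. You're asking whether a response exists. Attention may well be changing things over the other hemisphere, and your answer would be the same.

If the gratings are effective, expect a narrow 10 Hz peak at PO8 and a narrow 12 Hz peak at PO7, each standing above the surrounding frequency bins. Those electrodes suit the job, so run it as described.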